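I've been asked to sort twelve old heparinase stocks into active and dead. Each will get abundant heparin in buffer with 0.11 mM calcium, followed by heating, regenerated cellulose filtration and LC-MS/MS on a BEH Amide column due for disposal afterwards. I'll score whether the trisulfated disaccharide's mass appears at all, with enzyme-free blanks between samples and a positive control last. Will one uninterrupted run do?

Carryover could make a dead stock look active, but the intervening blanks would expose it. I also notice a reaction additive travelling on to a reused surface, where small effects can accumulate. Calcium-containing digests reportedly spoil BEH Amide separation, probably through the calcium itself, which is why quantitative series get 2.5 mM EDTA after digestion. Otherwise isomers can merge and inflate one another.

My peaks may well broaden too. But I'm not distinguishing isomers or reporting amounts, and lost resolution can't create disaccharide in an undigested sample or change the mass of an abundant product. The column has no future to protect, either.

One run will do. I'll keep the simple heat stop and score each stock against its neighbouring blank.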